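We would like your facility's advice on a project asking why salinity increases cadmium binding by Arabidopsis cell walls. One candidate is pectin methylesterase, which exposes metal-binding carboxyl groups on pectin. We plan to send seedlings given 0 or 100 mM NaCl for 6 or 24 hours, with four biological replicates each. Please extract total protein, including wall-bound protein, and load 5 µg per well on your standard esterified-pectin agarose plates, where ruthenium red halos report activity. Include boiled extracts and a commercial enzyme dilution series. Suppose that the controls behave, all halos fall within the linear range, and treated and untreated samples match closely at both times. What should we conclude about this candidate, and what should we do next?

Matching halos would show that equal amounts of extracted protein have similar pectin methylesterase activity under plate conditions. Whether that clears the candidate depends on what survives the journey from seedling to well.

The enzyme itself should survive. Wall-bound protein is included, boiled extracts exclude nonenzymatic staining, and the dilution series excludes saturation. Close agreement across four replicates at two times makes a large, sustained increase in extractable enzyme unlikely, although a change confined to roots could be diluted.

The enzyme's surroundings do not survive. In a treated seedling, it works on charged pectin in a wall exposed to 100 mM NaCl, while the control enzyme sees much less salt. Recovering wall proteins normally involves a high-salt buffer, which erases that difference, and both extracts then diffuse into identical agarose. There is experimental evidence, though limited, that cations can stimulate plant pectin methylesterases, partly by screening the carboxyl groups that otherwise hold the enzyme on its own product. The treatment concentration is in the range where this can matter.

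Salt could therefore make an unchanged pool of enzyme work faster in the wall, exposing more cadmium-binding sites, and the plates would still match with every control behaving. This is a plausible mechanism rather than a finding, but there is good reason to be confident that the standard assay would miss it. Further time points or transcript measurements would miss it too.

The pectin, unlike the extract, retains a record of what happened in the plant. The candidate should stay open, and the next step is to measure the degree of methylesterification in walls from treated and untreated seedlings, as methanol released by saponification relative to uronic acid. Alongside this, desalted control extract should be assayed with and without 100 mM NaCl, also by methanol release, since salt can alter halo diffusion and dye binding. Lower esterification together with direct stimulation would justify testing whether enzyme inhibition prevents the extra cadmium binding. If neither appears, attention should move to other wall components.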